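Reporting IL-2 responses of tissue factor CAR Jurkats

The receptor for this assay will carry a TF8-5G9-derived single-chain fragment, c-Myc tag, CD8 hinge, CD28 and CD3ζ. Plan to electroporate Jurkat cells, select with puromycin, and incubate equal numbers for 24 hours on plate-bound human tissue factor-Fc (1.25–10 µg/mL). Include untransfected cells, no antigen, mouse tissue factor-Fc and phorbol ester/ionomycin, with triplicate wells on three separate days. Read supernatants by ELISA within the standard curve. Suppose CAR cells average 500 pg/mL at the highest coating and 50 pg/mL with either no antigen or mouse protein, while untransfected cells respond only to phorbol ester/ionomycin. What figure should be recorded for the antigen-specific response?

I first wonder whether the single-chain format has damaged the binding site. That can happen, but a tenfold response to human protein, requiring the CAR and absent with mouse protein, shows that enough binding survives. Any lost affinity is simply part of this receptor's performance.

Then I ask what else differs between the stimulated wells and their baseline. Coating adds Fc and immobilized protein as well as tissue factor. The mouse fusion supplies both, yet gives the same 50 pg/mL as no antigen, so their contribution looks negligible. Untransfected cells also ignore the human preparation despite being able to make IL-2, which argues against a stimulatory contaminant.

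Does the background really cancel? It probably reflects tonic CAR signalling, which untransfected cells lack, so the CAR cells themselves are the right baseline. That background might shift during stimulation, but even its complete disappearance would change the answer by only 50 pg/mL.

I would record an antigen-specific response of 450 pg/mL IL-2 at 10 µg/mL coating after 24 hours, calculated as 500 minus 50. I would give both raw means alongside it and note that the response is tenfold over background.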